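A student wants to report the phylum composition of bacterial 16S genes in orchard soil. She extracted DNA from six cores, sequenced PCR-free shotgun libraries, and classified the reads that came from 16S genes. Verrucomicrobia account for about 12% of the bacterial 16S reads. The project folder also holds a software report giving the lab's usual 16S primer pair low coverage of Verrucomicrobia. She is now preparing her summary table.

Question 1. A hasty write-up would wrongly label the 12% as distorted by primer mismatches. When would that concern be justified?

Answer. It applies when the reads are products of PCR with those primers. Each taxon's read share then equals its starting share multiplied by its fold amplification, divided by the sum of those products over all taxa. Even a phylum with low predicted coverage can come out too high if it amplifies better than the community average. For such data, she would test for both excesses and deficits against taxon-specific qPCR on the same extracts. She would also compare weighted primer scores with plain mismatch counts, which may follow sequencing better, though support for that is limited.

Question 2. Which fact settles whether the concern applies here?

Answer. The libraries were PCR-free shotgun libraries. The 16S fragments were picked out by software after sequencing, so the lab's primer pair never touched this DNA. There was no competition for those primers, and their coverage report has no bearing on the 12%. She has no reason to rescore them or to run qPCR to measure their bias.

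Question 3. How should she finish the table?

Answer. She should proceed as usual. First, she confirms that the reads were quality filtered and classified against a current reference, counting each read pair once. She excludes chloroplast, mitochondrial, and archaeal sequences while keeping unclassified bacteria in the total. For each core, she divides each phylum's count by the total bacterial 16S count. She then reports the mean and spread across the six cores, together with the counts behind them. Verrucomicrobia go into the table at about 12%, without adjustment. The caption should call these shares of 16S genes in extracted DNA, because extraction efficiency and gene copy number still separate them from shares of cells.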